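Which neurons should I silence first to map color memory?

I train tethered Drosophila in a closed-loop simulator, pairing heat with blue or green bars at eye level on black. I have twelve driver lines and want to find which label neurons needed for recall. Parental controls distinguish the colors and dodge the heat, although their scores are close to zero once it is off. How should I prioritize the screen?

Hold the screen until your controls remember, because silencing cannot lower a score that is already zero. Level each head and raise the bar centers to about 20° above the eye's equator. On black, bars at or below eye level can yield almost no memory even when flies discriminate them and avoid heat, so your checks do not validate the display. That angle comes from one strain and apparatus, so confirm a positive heat-off preference in fresh parental controls. Then screen all twelve lines with that geometry.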